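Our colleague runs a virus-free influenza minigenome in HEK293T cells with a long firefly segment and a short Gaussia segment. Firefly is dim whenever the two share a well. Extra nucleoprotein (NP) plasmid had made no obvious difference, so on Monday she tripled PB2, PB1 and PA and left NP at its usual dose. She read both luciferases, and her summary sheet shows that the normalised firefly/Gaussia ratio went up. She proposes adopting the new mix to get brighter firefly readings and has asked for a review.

The ratio does not yet justify the change. Extra polymerase without extra NP can lower both signals, especially firefly, while the normalised ratio improves. NP that was adequate before may now be scarce, although this explanation is unproven.

She should first open the raw readings. The mix has rescued firefly only if wells containing both reporters give more firefly light than they did with the old mix.

Her next plate should compare the usual mix, extra NP, extra polymerase and all four plasmids tripled, with empty vector equalising total DNA. The last is the likeliest to work. Each mix needs replicate wells of firefly (F) alone, Gaussia (G) alone and both together. She should divide each reading by its counterpart in the usual mix to obtain output, then calculate balance as R = (F together / G together) / (F alone / G alone).

Because F alone appears in that formula, a fall in it can lift R without adding any light. She should therefore choose her mix on raw firefly in the shared wells.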